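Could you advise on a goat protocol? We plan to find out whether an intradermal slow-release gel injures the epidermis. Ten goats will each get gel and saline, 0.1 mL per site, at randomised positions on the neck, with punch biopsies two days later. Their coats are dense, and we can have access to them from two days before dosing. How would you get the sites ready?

Most people would worry first about variation between goats, but each of yours supplies its own comparison. I am more interested in the fact that readying a site means working on the very surface you will score, in the controls as well.

Whenever a baseline develops the feature under study, comparing against it removes some of the real effect. Microscopists see this when they use dextran as a passive reference in worm embryos. Nobody knows why, but it collects around the division spindle, so a protein that also collects there can appear not to. Your reference is the saline site. If hair removal and cleaning break its epidermis, injury from the gel may disappear into that background, and you could approve a formulation that deserves rejection.

In horse skin, shaving and chlorhexidine scrubbing can leave microscopic ulcers and inflammation some three or four days later, although the surface looks normal. For goats that is only a suspicion, but I wouldn't shave early and trust the wait. Clip gently, handle every injection site identically, and save shaving for immediately before biopsy, when inflammation should have little time to develop. This hasn't been validated, so run a pilot on your schedule, comparing untouched skin with prepared, uninjected skin. Both should have intact epidermis. Keep those samples in the full experiment, and make no claim of epidermal safety if your controls ulcerate.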